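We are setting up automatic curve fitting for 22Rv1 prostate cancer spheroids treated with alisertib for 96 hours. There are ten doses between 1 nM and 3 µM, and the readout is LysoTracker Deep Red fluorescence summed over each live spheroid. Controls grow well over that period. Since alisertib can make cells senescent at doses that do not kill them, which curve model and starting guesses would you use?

Most people would try a bell shape, expecting senescence to raise the signal before death lowers it. However, summed Deep Red tracks viable tissue, and the smaller size of arrested spheroids outweighs their slight brightening.

Normalize to vehicle and fit a descending sigmoid from 100%, starting the EC50 guess severalfold below the dose that visibly damages spheroids. Allow two downward steps if arrest and killing separate. Because few drugs and lines have been checked, measure ATP in the same wells and look for EC50 values within about twofold of each other.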